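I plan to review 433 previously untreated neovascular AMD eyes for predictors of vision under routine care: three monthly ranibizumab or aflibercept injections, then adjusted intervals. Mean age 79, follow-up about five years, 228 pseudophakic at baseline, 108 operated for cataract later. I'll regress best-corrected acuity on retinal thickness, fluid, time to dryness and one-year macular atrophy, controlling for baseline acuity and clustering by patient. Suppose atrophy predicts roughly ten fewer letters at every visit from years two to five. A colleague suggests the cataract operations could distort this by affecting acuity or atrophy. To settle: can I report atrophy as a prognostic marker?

I picture a foveal photoreceptor at the one-year visit. If the pigment epithelium beneath it has atrophied, it is losing its nutrient supply and pigment recycling, and it dies. Injections can dry the retina but cannot replace it, so the damage I record is still there at every later acuity test.

Could cataract surgery change what that cell reports? A surviving cone experiences minutes of microscope light, some weeks of mild inflammation and then a sharper image. That improves acuity, but only 108 of 433 eyes have the operation. Allowing roughly ten letters per operation, even a twenty-percentage-point difference in surgery rates between eyes with and without atrophy would shift the gap by about two letters. A ten-letter artefact at every visit would need an implausibly extreme imbalance.

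Could surgery cause the atrophy? That brief disturbance is unlikely to kill much pigment epithelium, and operations after year one cannot alter a status already recorded. Even atrophy hastened by earlier surgery would still predict vision.

So yes, I can report one-year macular atrophy as a prognostic marker for roughly ten fewer letters during years two to five under routine care, adjusted for baseline acuity.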